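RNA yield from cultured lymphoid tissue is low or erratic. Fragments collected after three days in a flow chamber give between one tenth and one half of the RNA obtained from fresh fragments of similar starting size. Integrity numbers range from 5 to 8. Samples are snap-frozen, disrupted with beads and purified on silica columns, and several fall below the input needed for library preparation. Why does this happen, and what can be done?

The most likely cause is that the fragments contain fewer live cells by day three. Lymphocytes migrate out and are washed away, while cells in poorly oxygenated centers die, which also lowers RNA integrity. Cutting fragments about 1 mm thick, keeping flow gentle and harvesting earlier all help. If the fragments sit between collagen sponges, try embedding them in 0.5% agarose at 40 °C instead and perfusing once it has set, which helps keep lymphocytes in the tissue and alive.

Extraction losses come next. Tissue that thaws before lysis degrades quickly, so homogenize it straight from dry ice in guanidinium buffer with 1% beta-mercaptoethanol, using short bursts to limit heating. Residual medium or supporting gel can also reduce recovery, so remove any agarose, blot fragments before freezing and clear the lysate before loading.

To distinguish these, weigh fragments at harvest, count cells in the effluent, section one fragment, and extract a frozen day-zero control alongside. Many effluent cells with intact tissue RNA indicate emigration, a necrotic core with low integrity indicates death, and a poor control implicates handling.

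For the next run, pool three or four fragments per sample, use a micro column with DNase treatment, elute in about 15 µL and quantify by fluorescence.

Existing samples may still be usable with a low-input, random-primed total RNA kit with ribosomal depletion, which typically accepts 1–10 ng and tolerates partial degradation. Use the same preparation throughout, and remember that differences from fresh tissue will partly reflect altered cell composition.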